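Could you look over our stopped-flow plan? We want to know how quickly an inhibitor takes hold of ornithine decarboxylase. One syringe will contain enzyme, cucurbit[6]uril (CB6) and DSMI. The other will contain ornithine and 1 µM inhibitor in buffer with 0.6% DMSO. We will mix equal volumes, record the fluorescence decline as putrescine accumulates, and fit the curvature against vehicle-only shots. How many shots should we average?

Change the second syringe before deciding on averaging. Your observation cell will contain 0.3% DMSO, which competes with DSMI for the CB6 cavity. About 0.056% halves the fluorescence, so expect to keep only a sixth. Solvent-driven dye release after mixing could even be mistaken for catalysis. Subtracting vehicle shots will not give putrescine any more bound dye to displace.

1. Aim for no more than 0.005% DMSO after mixing. Use an aqueous stock if possible. Otherwise, solubility permitting, dilute a 20 mM stock through buffer to 1 µM, giving 0.005% in the syringe and 0.0025% in the cell.
2. Verify that limit, which has little independent support. Mix a DMSO series with the complex, with and without saturating putrescine, and with dye alone.
3. Run inhibitor shots without enzyme. They should stay bright and respond normally to added putrescine.
4. If 0.3% is essential, incubate without reporter and dilute timed aliquots at least 60-fold into it. Read promptly and check sensitivity with matched standards. You will lose the fastest time points.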